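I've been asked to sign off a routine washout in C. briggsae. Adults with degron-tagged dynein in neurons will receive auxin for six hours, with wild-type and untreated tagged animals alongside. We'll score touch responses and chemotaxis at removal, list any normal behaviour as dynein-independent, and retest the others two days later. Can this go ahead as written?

The tag could impair the motor, but comparing untreated tagged animals with wild type covers that. What bothers me is giving a final verdict on a remote consequence only hours after removing its support. A system might run for some time on what was previously put in place. Meanwhile, withdrawing the trigger for degradation does nothing to replace what was destroyed.

In C. elegans depleted of kinesin-1, swimming can look fine at washout and then fail while crawling recovers, though the explanation is untested. I can't carry those timings to another motor and species. Still, if chemotaxis needed twelve hours to falter and dynein stayed low for thirty, we would call it independent and never see it fail.

So I'll hold off signing. Behaviours can have separate lags, and depletion can outlast exposure, so I need both measured. I'll test touch and chemotaxis from 1 to 24 hours on continuous auxin, in adults started at staggered times to match ages. I'll measure dynein after the six-hour pulse to see whether it stays low beyond either onset. Both assays will run at removal, 24 and 48 hours, with age-matched controls, before I label either unaffected, recovering, persistently impaired or delayed.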